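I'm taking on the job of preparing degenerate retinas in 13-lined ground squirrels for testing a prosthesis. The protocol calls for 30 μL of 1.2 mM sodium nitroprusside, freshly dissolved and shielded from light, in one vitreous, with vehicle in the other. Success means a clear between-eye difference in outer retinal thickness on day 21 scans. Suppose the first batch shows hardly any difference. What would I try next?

Everyone will suggest that the nitroprusside decomposed, but it will be fresh and kept dark, so that's low on my list.

I notice instead that success is defined as a gap between two sites in one animal. A gap can be small because neither site changed or because both did, and the number alone can't tell me which. If the vehicle retina degenerated alongside the treated one, I'd record a good lesion as a failure. I might then raise the dose needlessly or drop a usable model.

And this concentration can injure the vehicle eye in ground squirrels, at times about as much as the treated one. There isn't much evidence, and there's no explanation. Some animals also don't respond at all, so both readings would be open.

My first move would be to reopen the volumes and have each eye graded alone, masked, for broken outer bands and lesion extent. I'd compare them with any earlier scans or with matched unexposed squirrels. Lacking those, I could report only the between-eye difference, with a warning that it may understate the damage.

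For the next batch I'd keep the dose and change the reference. I'd scan every eye before injection and randomize some animals to vehicle on both sides, balanced for age and season. On days 14 and 21, I'd calculate 1 − follow-up/baseline thickness at registered locations, then compare drug eyes and fellow eyes separately with the vehicle-only animals. Since baselines can't be taken afterwards, I'll ask to add both the scans and the controls to the first batch now.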